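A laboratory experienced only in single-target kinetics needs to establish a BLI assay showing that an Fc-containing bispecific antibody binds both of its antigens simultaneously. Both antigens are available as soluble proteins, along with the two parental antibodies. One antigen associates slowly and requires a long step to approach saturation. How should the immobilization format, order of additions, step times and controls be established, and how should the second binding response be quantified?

Use a bridging assay in which one antigen is immobilized, the bispecific binds to it, and the second antigen is added last. A second response then requires both antigens to be held by the same molecule, which Fc capture of the antibody would not prove.

1. Immobilize the slow antigen first, so that its long step can be driven by a high antibody concentration and the final readout is quick. Load it, biotinylated, on streptavidin sensors to 0.5 to 1 nm, block with biocytin, and baseline for 2 to 3 minutes. Reverse the orientation if the antibody dissociates quickly or the second antigen is too small to give a clear signal.

2. Pilot the bispecific at 30, 100 and 300 nM for up to 30 minutes. Choose the shortest time giving a reproducible response of about 0.5 nm or more. Saturation is unnecessary because the result is normalized to antibody bound.

3. Follow with a 60-second baseline, 5 minutes in the second antigen and 5 to 10 minutes of dissociation. Start at about ten times its KD, often 100 nM, and use one buffer throughout.

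4. Run each parental antibody, and their mixture, in place of the bispecific. None should give a second response. Also include no antibody, to detect antigen sticking or direct binding between the antigens, and bispecific followed by buffer, to measure antibody loss. Confirm separately that each antigen binds its parent.

5. Zero the traces just before the second antigen, subtract the bispecific-plus-buffer trace, and average the last 10 seconds of association. Divide by the bispecific response just before that step. Across three runs, require a concentration-dependent signal exceeding the negative controls by at least three standard deviations.

For a bispecific with one site per antigen, the expected ratio is roughly the second antigen's mass divided by the antibody's, although BLI is not strictly proportional to mass. If the response is weak or absent, try lower loading and the reverse orientation before concluding that the antigens cannot bind together.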